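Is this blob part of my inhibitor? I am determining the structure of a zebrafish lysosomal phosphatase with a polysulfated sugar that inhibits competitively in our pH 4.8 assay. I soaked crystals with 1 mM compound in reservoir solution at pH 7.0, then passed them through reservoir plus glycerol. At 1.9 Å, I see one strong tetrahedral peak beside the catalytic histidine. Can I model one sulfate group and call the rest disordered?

That peak alone is more likely free phosphate or sulfate. Your compound may barely bind at 7.0, because the affinity of highly charged mimics can drop by around two orders of magnitude over a few pH units. The ligand-free glycerol rinse could also have removed whatever did bind.

The most useful next experiment is an IC50 series from pH 7 to about 3, with substrate unchanged throughout. Get Km at each point, and divide IC50 by (1 + [substrate]/Km) to obtain Ki. Then [ligand]/([ligand] + Ki) gives a generous estimate of occupancy.

Soak new crystals for around 20 minutes at whichever tolerated pH gives the lowest Ki. Use newly mixed precipitant solution, ligand just short of saturation, and enough buffer to hold the pH, perhaps 0.6 M. Carry those same conditions into the glycerol step. Fragile crystals may need intermediate pH steps.

Model the compound once an omit map reveals all of it, including a feature that fixes its orientation. How widely this pH effect holds is uncertain, which is why the assay comes first.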